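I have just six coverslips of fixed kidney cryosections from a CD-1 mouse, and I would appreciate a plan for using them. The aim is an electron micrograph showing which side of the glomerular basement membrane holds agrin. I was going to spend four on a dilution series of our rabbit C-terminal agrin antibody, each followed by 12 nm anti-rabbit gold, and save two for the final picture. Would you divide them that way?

I would change the detection first. Gold applied straight after that primary barely marks mouse glomerular basement membrane, where fluorescence shows agrin clearly, so few particles would not mean little protein. Linking them through unconjugated goat anti-rabbit IgG reveals two layers. Block in 2% IgG-free albumin without goat serum. Apply primary, then the linking antibody for two to three hours, then 12 nm anti-goat gold at 1:15 for two hours, washing after each. The best linker concentration needs finding, so begin at your fluorescent secondary's. Use three coverslips to titrate it, run one without primary, and save two.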